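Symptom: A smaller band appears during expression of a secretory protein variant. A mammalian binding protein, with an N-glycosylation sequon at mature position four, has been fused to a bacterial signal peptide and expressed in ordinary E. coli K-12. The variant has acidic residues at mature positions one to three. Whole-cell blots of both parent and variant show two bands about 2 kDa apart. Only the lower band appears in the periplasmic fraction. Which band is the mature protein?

The host is E. coli K-12, which does not N-glycosylate proteins. With ER membranes, acidic residues between the cleavage site and a nearby sequon can block glycosylation despite normal cleavage, putting a mutant one glycan below its parent. Reports are mixed, so check ER-made samples with glycan-free standards and Endo H.

Here, neither protein has a glycan to lose. Assign the lower, periplasmic band as mature protein and the upper band as precursor. Confirm that the gap fits roughly 0.11 kDa per signal peptide residue, and continue with the periplasmic material.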